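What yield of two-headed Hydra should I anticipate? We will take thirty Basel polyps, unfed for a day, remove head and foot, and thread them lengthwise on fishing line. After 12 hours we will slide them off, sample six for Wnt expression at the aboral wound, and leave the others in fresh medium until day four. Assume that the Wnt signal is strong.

You are forecasting a four-day outcome from a half-day signal. A pathway can switch on properly and still be overruled later, which makes such forecasts optimistic. B cells from some donors, for instance, signal promptly on receiving a cytokine, yet a shortened receptor keeps them from completing the response.

Your Wnt reading establishes that the wound has responded, but the other end of the animal is regenerating too. Expect few or no aboral heads, probably because the oral wound recovers its ability to inhibit them first. You might then wrongly decide that prolonged injury cannot redirect this tissue.

When the line comes out at 12 hours, cut off the oral half and keep the aboral piece. Count ectopic tentacles on day four, with transversely impaled Basel lacking head and foot as your positive control. Keep to Basel or 105, since AEP induces Wnt genes yet fails even in the transverse assay, and use this first run to measure your yield.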